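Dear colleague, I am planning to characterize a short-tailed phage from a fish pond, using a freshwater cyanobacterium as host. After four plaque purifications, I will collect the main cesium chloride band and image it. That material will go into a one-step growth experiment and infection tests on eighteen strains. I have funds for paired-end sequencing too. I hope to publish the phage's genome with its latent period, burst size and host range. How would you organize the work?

Make the genome count the first result you obtain, because it determines what your other measurements describe. A stock can hold two dissimilar genomes after repeated plaque purification and banding, even with uniform micrographs. Both can appear in lysate from a single plaque. This is known from only one freshwater cyanophage stock, and we know neither why it happens nor how often.

Start with the very band you will assay, since its sequence cannot vouch for other fractions. Treat the purified particles with nuclease, extract DNA and sequence it.

Assemble all the clean reads de novo. Look at every viral contig, and count the complete genomes that have their own terminase and structural genes. Keeping only the best contig would throw away the evidence you need.

Next, map the reads to the assembly. Examine those that fail to map, as a scarce phage may show up nowhere else. Look for consistently mixed bases too, since close relatives can collapse into one sequence.

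If you find several genomes, make a specific primer pair for each. The large terminase gene is a workable target. Run PCR on lysates raised from individual plaques and on uninfected host, where a product suggests a prophage or a contaminated culture. Should a plaque give just one marker, try regrowing and resequencing it, but don't rely on more picking to separate them.

Even if only one of your eighteen strains is infected, that won't establish purity. Nor does lysis by a mixture identify the member responsible.

Record everything under the stock's name for now. If one genome accounts for the viral reads without consistently mixed bases, skip the PCR and publish one phage, within your detection limit. If several remain together, publish co-occurring genomes and give the latent period, burst size and host range for the stock.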